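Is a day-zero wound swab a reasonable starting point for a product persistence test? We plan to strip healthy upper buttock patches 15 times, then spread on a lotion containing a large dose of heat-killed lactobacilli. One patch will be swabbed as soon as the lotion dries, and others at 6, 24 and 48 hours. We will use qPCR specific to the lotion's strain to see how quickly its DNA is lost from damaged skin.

Yes, that is the right starting point. Fresh wounds become doubtful baselines when you want to describe the resident community deep in the skin. The outer layers contribute most of the bacterial DNA on a swab, and removing them with around 15 strips can leave buttock skin with no detectable signal. Not every lab finds the same, so people asking that question should test several depths against blanks.

Your bacteria go on after the tape has come off. Stripping therefore cannot have removed the DNA you are measuring, and the first swab samples the dose you have just applied. A shallower reference patch would only make your starting surface different from the follow-up surfaces.

Apply equal amounts to equal areas, swab each patch once with the same technique, and include your usual blanks and standard curve. Keep the 15-strip patch as time zero, and report each later copy number as a fraction of that person's starting value.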